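Stool fermentations are meant to measure the acid that gut bacteria make from digested food. I read that some acid comes in with the digest, surviving dialysis for unknown reasons. Subtracting a water control leaves it counted as production.

Detergent extraction of plasma has a similar weakness. With enough salt, a watery layer forms below the detergent, stays after decanting and is measured as extract. In each case, something uninvited is included in the quantity of interest.

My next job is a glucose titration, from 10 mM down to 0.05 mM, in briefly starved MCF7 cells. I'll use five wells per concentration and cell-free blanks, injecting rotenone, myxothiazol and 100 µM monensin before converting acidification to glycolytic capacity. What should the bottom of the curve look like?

My pH sensor can't sort protons by origin, any more than a volume reading sorts liquids. Extra signal would dominate where glycolysis is weakest, and I might mistake it for remarkably efficient glucose scavenging.

I expect the curve to level off above zero. The analogies can't supply the height, but sugar-free MCF7 cells under these drugs read about 15–18% of the value with ample glucose, for unsettled reasons. A starting baseline, which fixes the fermentation problem, won't serve, since the floor can be absent before injection. I'll add glutamine-only and pyruvate-only wells with matched starvation, drugs and timing, and plot the curve with and without their apparent capacities subtracted. Any claim about low glucose must survive both versions.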